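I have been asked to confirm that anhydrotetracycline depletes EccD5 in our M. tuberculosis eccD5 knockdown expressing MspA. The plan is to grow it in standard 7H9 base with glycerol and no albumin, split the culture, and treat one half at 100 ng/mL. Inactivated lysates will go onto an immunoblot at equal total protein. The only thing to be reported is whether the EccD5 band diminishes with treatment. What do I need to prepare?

Standard 7H9 is the routine choice, and its weakness with this strain is that it distorts growth comparisons. Its zinc and its copper each inhibit the porin-expressing knockdown, although its iron does not. With only glycerol for carbon and no albumin, the strain lags before any repression, while wild type carrying MspA grows normally. If I were scoring growth rescue, I would leave out both zinc and copper, since dropping copper would still leave an inhibitory metal.

But I am scoring a band. Anhydrotetracycline depletes EccD5 with or without the added metals, and both lanes will come from one starting culture at equal protein loading. A lag changes when I have enough cells to split. It does not change the answer to my question, and nobody will be inferring rescue from the culture density.

I need time for a slow start, the untreated half for comparison, and a loading control. I will use the standard 7H9, split once the culture is growing, and run the blot as planned.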